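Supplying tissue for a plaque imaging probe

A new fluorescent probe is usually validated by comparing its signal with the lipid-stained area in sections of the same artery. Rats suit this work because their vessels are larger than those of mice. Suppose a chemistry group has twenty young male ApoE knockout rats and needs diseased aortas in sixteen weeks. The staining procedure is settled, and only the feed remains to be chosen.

Use chow if mild, slowly developing lesions will serve. Otherwise, test a milder diet for survival in a few knockouts for at least four weeks, checking breathing twice daily and euthanizing any that struggle to breathe. Avoid the Paigen formula of about 21% fat, 1.25% cholesterol and 0.5% cholic acid. Wild-type rats tolerate it for months, but it can suddenly kill every knockout within two weeks, apparently through pulmonary edema, long before the probe is injected. Laboratories report mixed outcomes, so confirm tolerance in your own colony.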